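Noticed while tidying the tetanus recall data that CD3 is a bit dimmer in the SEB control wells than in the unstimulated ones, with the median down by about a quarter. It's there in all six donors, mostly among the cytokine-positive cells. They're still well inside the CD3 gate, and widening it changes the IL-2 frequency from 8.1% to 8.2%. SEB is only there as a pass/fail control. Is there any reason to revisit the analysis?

No, the analysis can stand. T cells internalise the TCR/CD3 complex when it is engaged, so dimmer CD3 is expected with SEB. Seeing it in all six donors, mainly in the cytokine-positive cells, fits that well.

It would only matter if responding cells were slipping out of the gate, and you've already checked that. A shift from 8.1% to 8.2% is negligible and has no bearing on a pass/fail control. Tetanus-specific cells can lose some CD3 too, but a gate that holds the SEB responders should hold them as well.

Keep your current gate, add a line to the analysis notes recording the dimming and the wider gate result, and carry on with the recall data.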